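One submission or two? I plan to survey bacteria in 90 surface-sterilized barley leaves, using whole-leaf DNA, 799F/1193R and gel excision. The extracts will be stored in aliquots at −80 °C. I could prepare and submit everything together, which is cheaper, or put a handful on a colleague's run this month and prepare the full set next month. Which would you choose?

Best answer: You might fear degradation during the wait, but frozen DNA aliquots will easily last a month. What matters more is that you are relying on a selective step to reject a huge background in material where you haven't measured its performance. When unwanted molecules vastly outnumber wanted ones, slight leakage can dominate the output.

Your background is barley organelle DNA. Those V5–V7 primers plus size selection give mixed results across labs, with hardly any host reads in poplar and olive but upwards of 90% in tomato galls. If barley leaks too, a single submission buys 90 shallow profiles with the rarer bacteria missing. The gel won't reliably warn you, because chloroplast and bacterial products run together.

Take the second route, and treat the handful as a pilot. Count bacterial, chloroplast and mitochondrial reads separately, and carry on unchanged if host reads are low. If they are high, add blocking oligos to the first PCR, matched to barley's rRNA genes for the offending organelles and ending in a 3′ C3 spacer so that they cannot prime. A mitochondrial blocker alone can be enough in wheat leaves, but let your own reads decide. Before preparing all 90, sequence about three extracts with and without blockers, plus a blank, and set your depth from the lowest bacterial fraction under the chosen protocol.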